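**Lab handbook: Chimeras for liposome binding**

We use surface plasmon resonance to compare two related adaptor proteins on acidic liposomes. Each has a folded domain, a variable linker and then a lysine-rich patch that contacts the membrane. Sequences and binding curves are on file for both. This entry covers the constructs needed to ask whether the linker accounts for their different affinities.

Most people first exchange equally long stretches. If the donor's patch is longer, this can transfer a membrane-binding lysine disguised as linker.

1. Mark each complete patch, because their lengths may differ.
2. Align both ends, gapping the shorter patch internally, so no lysine slips into the linker.
3. Join donor sequence ending before its patch to the recipient's whole patch. Accept any length change, since this preserves the patch's charge.
4. Measure versions with and without any disputed residue, because this precaution rests on one transcription factor pair and may matter less here.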